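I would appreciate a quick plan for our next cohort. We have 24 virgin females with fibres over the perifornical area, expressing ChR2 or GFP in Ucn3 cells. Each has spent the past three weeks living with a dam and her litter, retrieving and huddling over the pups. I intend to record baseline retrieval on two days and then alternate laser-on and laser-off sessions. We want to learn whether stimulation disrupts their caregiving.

Keep your baselines. Recording them first is risky in pup-naive females, because an unstimulated first encounter can establish parenting that stimulation no longer overrides. Yours have already cared for pups for three weeks, so stimulating in the first test would preserve nothing.

Confirm that retrieval is stable over the two days, then alternate laser conditions, counterbalancing which comes first. Give GFP females identical light and test the group-by-laser interaction, accounting for repeated measures. Report the result as an effect in experienced caregivers, since a null would not tell you how naive females respond.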